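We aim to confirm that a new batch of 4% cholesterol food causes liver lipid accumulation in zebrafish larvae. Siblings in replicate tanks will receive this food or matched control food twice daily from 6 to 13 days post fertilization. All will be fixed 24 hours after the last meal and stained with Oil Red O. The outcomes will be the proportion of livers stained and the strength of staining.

The collection time suits these outcomes. A one-day fast falls short when unstained livers are classed as dark or clear under transmitted light. Some quarter to third of cholesterol-fed larvae look clear at that point, and waiting until 48 hours makes nearly all of them dark. Our readout is Oil Red O, which already stains about nine in ten cholesterol-fed livers after 24 hours without food, and stains them more strongly than controls.

Both diet groups will be processed together, using the same stain preparation, incubation time and washes. Images will be taken at constant settings. A scorer unaware of diet will record whether each liver is stained and grade its intensity on a scale agreed in advance.

We will summarize both outcomes by tank and report the differences between diets with confidence intervals. Stronger staining in the cholesterol group will count as confirmation that the batch works. Larvae will be fixed at 14 days post fertilization, after the planned 24-hour fast.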